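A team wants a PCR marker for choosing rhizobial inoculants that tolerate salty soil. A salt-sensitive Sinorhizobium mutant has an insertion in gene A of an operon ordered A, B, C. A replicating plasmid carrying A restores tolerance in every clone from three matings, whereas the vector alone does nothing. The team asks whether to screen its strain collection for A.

Measure B and C expression in the rescued clones before choosing the marker. Use RT-qPCR on the cultures tested for tolerance, alongside wild type, mutant and vector control.

**1. Why measure genes that nobody added?**

The insertion may have silenced them, and the plasmid can switch them back on. The likely route is a crossover within the shared A sequence that places the plasmid promoter ahead of B and C. The bare vector cannot make that crossover. Repeated matings do not settle the matter, since every clone can behave alike. The marker could therefore track the wrong gene.

**2. How can the team tell whether the locus changed?**

They should test the rescued clones for integration with one vector primer and one chromosomal primer, and for repair with two chromosomal primers outside the cloned region. Direct testing matters because the recombination explanation rests on limited, indirect evidence.

**3. Which outcome supports choosing A?**

Tolerance with B and C still silent shows that A suffices for rescue, making it a reasonable candidate marker. If their expression returns, only the operon is implicated. The team should then supply B and C alone to the mutant, verify their expression and retest tolerance.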